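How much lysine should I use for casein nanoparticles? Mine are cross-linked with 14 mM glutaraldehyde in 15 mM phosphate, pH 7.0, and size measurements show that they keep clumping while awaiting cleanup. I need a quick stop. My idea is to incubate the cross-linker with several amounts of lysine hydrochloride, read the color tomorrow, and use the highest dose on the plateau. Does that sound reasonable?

**Best answer:** Tomorrow's reading could endorse a sluggish quench. High doses can finish equally dark even when their extra salt delays the reaction. Leave out the particles, keep the pH fixed, and monitor 20, 50, 100, 150 and 200 mM at 437 nm through the first half hour. Include 50 mM spiked with 150 mM NaCl, where a lag points to salt. Scale all blanked readings to the shared high-dose plateau at 24 hours, then choose whatever gets furthest by your deadline. Color is imperfect evidence of capture, so check that particle size stabilizes after washing.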